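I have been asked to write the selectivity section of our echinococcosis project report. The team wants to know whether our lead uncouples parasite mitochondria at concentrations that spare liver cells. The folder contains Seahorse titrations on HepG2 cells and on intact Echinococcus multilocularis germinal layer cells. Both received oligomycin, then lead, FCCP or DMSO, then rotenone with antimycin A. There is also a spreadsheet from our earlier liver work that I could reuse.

I should compare the two cell types by each well's fractional rise in oxygen consumption, **(rate after lead − rate just before)/rate just before**, without subtracting the final readings.

The liver spreadsheet assumes those readings are non-mitochondrial. Germinal layer cells, however, may carry on unchanged through rotenone and antimycin A while remaining responsive to uncouplers. Subtracting would leave tiny or negative denominators, and I could report selectivity created by arithmetic. Because that behavior is known from just one laboratory, I will request an inhibitor-versus-vehicle check. A drop in HepG2 with the same stocks will show that the reagents work.

Next I will make sure the starting rates clearly exceed cell-free wells, and plot the rises against dose beside DMSO and FCCP. My comparison will rest on active concentrations, because peak heights also depend on a mitochondrial share I may not know for the parasite. Corrected HepG2 values can be reported separately if they plateau properly.

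Before writing "selective uncoupler," I also need TMRE imaging to show parasite mitochondria losing potential at doses that leave liver mitochondria polarized.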